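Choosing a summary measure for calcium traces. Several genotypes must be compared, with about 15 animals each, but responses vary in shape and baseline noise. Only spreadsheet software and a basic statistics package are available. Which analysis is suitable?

I would use the mean ΔF/F0 over a fixed response window, giving one number per animal. It is equivalent to area under the curve, tolerates different shapes, and averages out noise, whereas the peak is inflated in noisier traces.

Subtract background, take F0 as the mean of the 10 seconds or so before the stimulus, and calculate (F − F0)/F0. Average this over the stimulus period, choosing the window and exclusion rules before comparing genotypes. Average repeated trials within each animal, so that n is about 15, and keep nonresponders.

Compare genotypes with Welch's ANOVA, which allows unequal variances, followed by Games-Howell comparisons. If you only need each mutant against wild type, use Welch's t tests with Holm correction. For strongly skewed data, use Kruskal-Wallis with Dunn's test. Show every animal as a dot, with means and 95% confidence intervals, alongside the average traces.

Plot individual traces first. If they are biphasic or include a response to stimulus removal, use separate windows so that the phases do not cancel. For brief transients with variable timing, use the peak after a one-second moving average, and for oscillations, count events.

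Also compare raw F0 between genotypes, because a dim baseline exaggerates both noise and ΔF/F0 and can mimic a phenotype.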